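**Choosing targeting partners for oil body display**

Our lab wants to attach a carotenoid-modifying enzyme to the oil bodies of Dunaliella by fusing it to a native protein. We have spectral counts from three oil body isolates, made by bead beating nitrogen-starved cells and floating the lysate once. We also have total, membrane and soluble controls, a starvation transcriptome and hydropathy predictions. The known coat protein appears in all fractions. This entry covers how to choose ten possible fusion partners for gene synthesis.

Order mainly the most abundant plausible proteins in the oil body fraction, including a few with no enrichment. The enzyme needs a partner that really reaches droplets, and an enrichment filter can discard such proteins while admitting many scarce, doubtful ones.

1. Confirm that staining shows intact droplets and that the known coat protein is abundant. Its ratio should neither disqualify the isolate nor set a threshold. A true coat protein can score near one, possibly because contaminants dilute it and droplet material enters the controls.
2. Retain proteins with at least two peptides and detection in all three isolates, since sporadic identifications are unreliable.
3. Divide each count by protein length, then by the sum of these quotients in that sample. Average the replicates. This gives abundance corrected for size and loading.
4. Divide oil body abundance by abundance in each control separately. Flag absences, because they give no finite ratio.
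5. Admit anything in the top 10% by abundance, over tenfold enriched against any control, found only in oil bodies, induced over fivefold, or homologous to a lipid-related protein. One criterion suffices, because true residents may miss the others.
6. Remove obvious contaminants, such as photosystem subunits, and fill most of the ten places in abundance order. Break near ties by enrichment over all controls, but keep a few abundant, unenriched proteins, especially those resembling coat proteins.
7. Do not raise a scarce protein for induction alone or reject an abundant one for lacking a hydrophobic anchor. Residents need neither feature.
8. Compare fluorescent fusions with a neutral lipid stain before attaching the enzyme. Expect only a minority to colocalize. Failure in another host may reflect missing binding partners.

These cutoffs rest on narrow evidence, so revise them as your images accumulate. Enrichment may deserve more weight if cleaner isolates show strongly enriched coat proteins.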